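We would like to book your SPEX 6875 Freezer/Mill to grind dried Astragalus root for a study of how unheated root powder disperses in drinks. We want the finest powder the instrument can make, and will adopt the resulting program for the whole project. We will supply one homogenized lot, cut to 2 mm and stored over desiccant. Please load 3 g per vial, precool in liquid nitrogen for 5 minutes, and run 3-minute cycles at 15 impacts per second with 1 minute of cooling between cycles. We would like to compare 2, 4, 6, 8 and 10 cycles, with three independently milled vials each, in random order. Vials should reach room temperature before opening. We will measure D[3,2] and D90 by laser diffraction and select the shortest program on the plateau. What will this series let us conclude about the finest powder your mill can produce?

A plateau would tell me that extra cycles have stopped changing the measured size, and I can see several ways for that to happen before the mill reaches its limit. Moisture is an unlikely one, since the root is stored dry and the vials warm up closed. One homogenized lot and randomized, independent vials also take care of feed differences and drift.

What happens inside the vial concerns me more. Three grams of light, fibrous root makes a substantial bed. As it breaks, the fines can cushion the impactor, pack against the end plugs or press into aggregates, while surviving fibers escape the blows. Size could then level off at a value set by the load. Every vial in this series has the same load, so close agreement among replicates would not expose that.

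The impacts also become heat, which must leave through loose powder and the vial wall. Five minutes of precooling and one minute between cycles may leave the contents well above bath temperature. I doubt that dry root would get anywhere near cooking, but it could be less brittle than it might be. Load and cooling can stay fixed for now, because another setting governs every blow. Is the top rate really the one that grinds best? The impactor is a loose steel rod pulled back and forth by a magnetic field. At 15 cycles per second, it has only about a thirtieth of a second to cross the vial through that bed of root. If the field reverses before it arrives, the blows could be frequent but weak, and repeating them might never break what a full stroke would. I cannot say whether that happens with your root, but your series would not reveal it.

A plateau would therefore describe only this load and schedule at 15 per second. I would first compare 8, 10, 12 and 15 per second, using four cycles and three independent 3 g vials each, in random order. Rank them by D[3,2], checking D90 for surviving fibers. Then run your cycle series at the best rate and adopt the shortest program on that plateau.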